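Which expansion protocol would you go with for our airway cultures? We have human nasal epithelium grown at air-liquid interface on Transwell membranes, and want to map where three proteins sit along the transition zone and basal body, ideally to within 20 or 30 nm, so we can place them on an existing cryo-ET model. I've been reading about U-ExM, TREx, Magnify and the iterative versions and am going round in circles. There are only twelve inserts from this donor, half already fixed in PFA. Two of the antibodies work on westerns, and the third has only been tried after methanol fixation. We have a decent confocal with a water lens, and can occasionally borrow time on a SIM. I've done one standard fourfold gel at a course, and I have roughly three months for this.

I'd use U-ExM, which is well established for centrioles and cilia. Its denatured epitopes often suit western antibodies. Confocal resolves about 70 nm, but averaging positions against tubulin over 50 or more side-on basal bodies can reach your precision.

Quarter the membranes and spend month one testing all three antibodies, preferably on spare cultures. Wash off mucus, then compare unfixed, cold methanol and existing PFA pieces, as PFA can impair centriole expansion. Anchor in 1.4% formaldehyde and 2% acrylamide for five hours at 37°C, gel, and denature for 90 minutes at 95°C.

Stain each target alongside tubulin and correct chromatic shift. Calibrate the basal body and transition zone separately against your model's diameters, and check lengths where landmarks allow. Structures can expand differently from the gel and each other, so one shared factor could misplace your proteins. Save SIM for the best gels, and try iterative U-ExM only if you must resolve neighbouring structures. TREx and Magnify would need more validation.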